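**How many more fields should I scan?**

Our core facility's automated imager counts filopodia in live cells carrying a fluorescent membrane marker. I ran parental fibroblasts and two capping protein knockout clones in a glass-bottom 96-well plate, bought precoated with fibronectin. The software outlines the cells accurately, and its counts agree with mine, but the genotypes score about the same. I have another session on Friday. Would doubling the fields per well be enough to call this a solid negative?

Spend Friday on a plate with different coatings. All your wells share a strongly adhesive surface, on which capping protein knockout fibroblasts can accumulate stress fibers and large adhesions without gaining filopodia. The same cells can make plenty on weaker surfaces. Extra fields would only sharpen your estimate for fibronectin, whatever instrument does the counting.

Start with an uncoated glass plate. Leave a third of the wells bare, treat a third with poly-L-lysine (try 0.01% for 30 minutes, then rinse with water), and give the rest 20 µg/mL fibronectin for an hour. Put all three lines on every coating at low density in identical medium. Begin imaging as soon as all have attached and parental spreading levels off. Avoid vigorous automated washes, which could remove loosely attached knockouts.

Acquire z-stacks for lifted filopodia, plus short movies to separate extending tips from fibers left by a retreating edge. Then compute knockout minus parental counts for each coating and see whether that gap changes. There is no dependable effect size to plan around, so treat this plate as a pilot and report each coating separately.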